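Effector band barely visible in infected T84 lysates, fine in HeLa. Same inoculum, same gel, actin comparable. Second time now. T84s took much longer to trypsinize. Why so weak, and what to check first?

Most likely the T84s really receive less effector. They form tight, polarized monolayers that many pathogens attach to or inject less efficiently than HeLa, and slow trypsinization fits that. Check adherent CFU per cell first, counting cells in a spare well of each line.

- If fewer bacteria are bound per cell, the problem is access or dose. Confluent T84 wells can hold several times more cells, so the same inoculum gives a lower MOI, which equal actin won't reveal. Match MOI and try 50 to 70% confluence.
- If binding is similar, suspect the harvest, since a long trypsinization allows effector turnover and digestion in damaged cells. Compare equally timed harvests, using two calcium-free PBS washes to speed up the T84s.
- If neither explains it, injection itself may be slower. Try your usual infection time and twice that. HeLa may also internalize more bacteria, whose effector survives trypsin and inflates the band. Adherent CFU pools both populations, so count them separately by inside/outside staining before concluding that injection differs.

On the same run, lyse one well of each line directly on ice in 0.1% Triton with protease inhibitors, then spin out the bacteria. If the gap closes, the harvest is the likely culprit. Include a translocation-deficient mutant, because skipping trypsin leaves surface effector behind.

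If you need confluent T84s, open the junctions with 2 mM EGTA in calcium-free buffer for 15 to 30 minutes, then infect in normal medium, treating HeLa alike.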